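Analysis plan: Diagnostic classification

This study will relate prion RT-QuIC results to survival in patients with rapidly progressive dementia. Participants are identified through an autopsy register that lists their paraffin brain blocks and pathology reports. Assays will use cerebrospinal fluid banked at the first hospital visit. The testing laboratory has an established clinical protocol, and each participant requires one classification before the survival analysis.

We will classify results using the laboratory's validated cerebrospinal fluid protocol, retaining its input volume, controls, threshold and repeat rules. Additional precautions would be needed if dewaxed brain were the test material, because concentrated homogenates can give spurious signals and microtome blades can transfer prions between blocks. Here, the assayed specimen is fluid that has never been embedded or sectioned. Recutting and selection of a tissue dilution therefore do not apply. Calls from runs with acceptable controls will enter the survival analysis as reported.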